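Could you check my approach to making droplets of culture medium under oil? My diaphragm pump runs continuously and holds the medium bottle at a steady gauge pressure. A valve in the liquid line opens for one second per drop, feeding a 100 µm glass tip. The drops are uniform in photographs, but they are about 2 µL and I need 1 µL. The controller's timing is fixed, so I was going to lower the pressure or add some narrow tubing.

Either will work. Lowering pressure can backfire when a pump starts from rest for each millisecond-scale shot and has little time to overcome surface tension. Your bottle stays pressurized, so ordinary steady-flow reasoning applies.

Start by roughly halving the pressure, staying comfortably above the level at which flow begins. Alternatively, double the line's total resistance, sizing the added tubing from 8ηL/(πr⁴), where η is viscosity, L is length and r is inner radius. Measure several drops and adjust until their diameters average 1.24 mm, which corresponds to 1 µL.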